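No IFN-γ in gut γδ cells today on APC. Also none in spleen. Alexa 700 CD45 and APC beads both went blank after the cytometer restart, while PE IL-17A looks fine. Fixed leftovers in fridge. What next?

This looks like the red laser failing to come back after the restart. APC and Alexa 700 both depend on it, PE doesn't, and blank beads take your biology out of the question. Keep the fixed leftovers at 4°C in the dark and don't restain them, because they're probably fine. If they're still in fixative, wash them into staining buffer now.

Tell the core, then run the instrument's QC beads and look at every red-laser detector. If all are blank, check that the laser is enabled and warmed up, and ask for a full shutdown and restart. If it's on but signals are absent or weak, the next suspect is laser delay, which can shift with bubbles or unstable sheath pressure. Check the tank seal, purge the filter, prime and rerun QC to reset the delay. If QC passes but your APC beads stay blank, the restart probably loaded the wrong configuration or voltages, so compare with your last good file. Persistent QC failure needs the core staff or an engineer.

Once the APC beads are back at their usual intensity, run a little stimulated spleen first. When CD45 and IFN-γ both look right there, acquire the gut samples with compensation controls recorded at the same settings. Filter the cells first, and rerun all the groups you intend to compare together. If CD45 returns but splenic IFN-γ doesn't, only then check whether the antibody went in, and restain an aliquot in permeabilization buffer.

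If the laser can't be fixed by tomorrow, borrow another cytometer with a red laser and bring your single stains. Fixed samples generally hold for a few days, though tandem dyes can deteriorate sooner. Failing that, try an IFN-γ antibody on a free channel from another laser, using a different, noncompeting clone because the APC antibody already occupies its epitope. Mark today's red channels as an instrument failure so nobody later reads them as a negative result.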